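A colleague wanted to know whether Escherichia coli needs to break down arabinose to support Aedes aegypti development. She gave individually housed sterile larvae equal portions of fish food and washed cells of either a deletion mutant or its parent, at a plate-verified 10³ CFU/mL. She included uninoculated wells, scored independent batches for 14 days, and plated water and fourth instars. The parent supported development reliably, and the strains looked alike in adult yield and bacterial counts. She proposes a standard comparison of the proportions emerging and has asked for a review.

Her proposed comparison is the right one. Matching adult yields can mislead when larvae are started with a dense suspension, around 10⁸ CFU/mL. The added cells then probably bring enough nutrients from their culture broth to cover for a missing pathway, and the mutant needs retesting from a small inoculum.

Her wells began at 10³ CFU/mL, with washed cells. Practically all the bacterial biomass available to the larvae therefore had to be built from fish food, so the mutant's metabolism has already been put to work. The parent's success shows that this dose was adequate, and her plate counts address growth and colonisation. There is no reason to request another dose.

She should go ahead and fit the binomial mixed model `adult ~ strain + (1 | batch)`, then report the difference in adult yield with its confidence interval. If that interval excludes a loss large enough to matter, she can call arabinose breakdown dispensable for reaching adulthood at this inoculum on this diet. If it is too wide, more independent batches are the appropriate remedy.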